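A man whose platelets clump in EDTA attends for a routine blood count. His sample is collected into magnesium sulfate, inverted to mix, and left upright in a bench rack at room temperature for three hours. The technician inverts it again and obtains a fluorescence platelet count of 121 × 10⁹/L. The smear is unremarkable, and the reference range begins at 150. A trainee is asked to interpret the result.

**1. When can a three-hour wait make this kind of tube read falsely low?**

It happens when the tube is continuously rotated. Platelets then clump, and magnesium sulfate, like citrate, loses roughly a third of its count.

**2. Does that apply to this sample?**

No. It stood still in a rack, where magnesium sulfate counts remain nearly constant. Brief inversions at collection and analysis are proper handling.

**3. What should the trainee report?**

The trainee should release 121 × 10⁹/L without adjustment, as a mildly reduced count for ordinary follow-up.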